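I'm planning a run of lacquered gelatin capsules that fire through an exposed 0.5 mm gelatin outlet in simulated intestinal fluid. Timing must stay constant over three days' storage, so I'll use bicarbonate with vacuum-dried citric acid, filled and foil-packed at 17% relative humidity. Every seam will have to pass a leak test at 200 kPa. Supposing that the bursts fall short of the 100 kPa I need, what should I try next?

Best answer: Most people would hunt for escaping gas, but your seam test covers that. Look instead at the fact that the part holding back the pressure is wet for the whole build-up. A water-sensitive closure probably gets weaker throughout that wait, so a sluggish source never has the chance to reach a high pressure.

Your source is sluggish because drying removes the acid's crystal water, and lacquer lets little in to replace it. With an exposed outlet, that costs around three fifths of the burst pressure. Granulating the powder or changing to fumaric acid won't rescue it, as both make gas too slowly.

Undried acid in your dry packaging would keep the pressure, but would fire more slowly after storage. Since you need steady timing, keep drying the acid (55 °C under vacuum for three nights) and shield the outlet while the gas accumulates. Replace the lacquer beside the powder with a more water-permeable polyurethane. Then dip the body and outlet three times in a 7% ethanol solution of an enteric polymer that dissolves above pH 5.5. The covering raises burst pressure roughly two- to fourfold, whereas polyurethane alone won't help. Give the capsules 30 minutes in simulated gastric fluid, then move them promptly to intestinal fluid, because shells can split after about an hour in acid.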